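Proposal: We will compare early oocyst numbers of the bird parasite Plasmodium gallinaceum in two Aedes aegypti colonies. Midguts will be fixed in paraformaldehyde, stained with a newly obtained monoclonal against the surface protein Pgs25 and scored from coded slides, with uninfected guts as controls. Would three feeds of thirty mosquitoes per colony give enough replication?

Review: Every replicate will depend on one antibody recognising chemically treated material. When a binding site is obscured, the target goes uncounted however often the measurement is repeated. In huntingtin clumps, for example, one antibody leaves the centre dark while another fills it, probably because their sites differ in availability.

If fixation hides your site, both colonies could score near zero, concealing a real difference while the controls look perfect.

I can only suspect this of your clone. However, 32F71, which binds the related Pfs25 of P. falciparum, apparently misses paraformaldehyde-fixed ookinetes, although it detects early oocysts on unfixed guts and bloodmeal stages in acetone-fixed smears.

Before choosing a sample size, divide one known infected batch. Stain half unfixed, in PBS without detergent, and half by your protocol. Raise some cagemates for mature oocyst counts, since plentiful oocysts after blank early slides would indicate failed detection. Then calculate replication from the variation in whichever preparation reliably shows the parasites.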